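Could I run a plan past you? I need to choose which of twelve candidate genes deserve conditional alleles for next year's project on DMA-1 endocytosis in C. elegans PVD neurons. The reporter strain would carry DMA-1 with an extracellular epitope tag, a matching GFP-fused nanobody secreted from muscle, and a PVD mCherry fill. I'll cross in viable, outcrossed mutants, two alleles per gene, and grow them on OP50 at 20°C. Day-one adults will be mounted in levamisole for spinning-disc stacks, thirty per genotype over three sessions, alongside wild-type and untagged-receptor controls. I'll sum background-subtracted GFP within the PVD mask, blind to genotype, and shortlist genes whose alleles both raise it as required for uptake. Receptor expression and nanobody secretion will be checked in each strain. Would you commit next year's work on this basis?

The shortlist depends on brighter PVD fluorescence meaning that DMA-1 has stayed at the surface, so the question is what else could brighten the mask. Background mutations are unlikely to do so in two outcrossed alleles. Altered production of receptor or nanobody is already being checked, and the untagged control reveals nonspecific binding in an otherwise normal animal. Levamisole is shared by all genotypes and is unlikely to create large differences during brief imaging.

A harder problem is that the nanobody travels into the neuron with its receptor. Summed GFP therefore includes both surface and endosomal material. Acid quenching and degradation remove some internal signal, which helps in wild type, but the candidates may disrupt precisely those processes. A mutant that internalises DMA-1 normally and then fails to sort, acidify or degrade it could be among the brightest. Both alleles would agree, and expression and secretion could look normal. Conversely, a true uptake mutant might gain surface signal while losing internal signal, leaving the total little changed. Thin dendrites make these pools difficult to separate optically, although the soma offers more room.

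Nanobody supply also depends on clearance. Coelomocytes remove secreted proteins by endocytosis, so a whole-animal trafficking mutant could accumulate extracellular nanobody despite normal secretion. Background subtraction should remove much of that haze, and a high-affinity nanobody in excess should already occupy most accessible tags. This is a smaller risk, and extra supply alone should not shift labelled receptor from endosomes to the surface.

Committing next year's work on summed GFP carries a substantial risk of selecting genes that act after uptake. The ambiguity is almost certain, although how many candidates it affects is unknown. Keep the crosses and imaging, but change the selection criterion to surface signal relative to internal signal, measured in the soma and primary dendrites with a spectrally distinct endosomal marker. Prioritise genes whose alleles both shift DMA-1 towards the surface and away from endosomes, whether or not total fluorescence rises.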